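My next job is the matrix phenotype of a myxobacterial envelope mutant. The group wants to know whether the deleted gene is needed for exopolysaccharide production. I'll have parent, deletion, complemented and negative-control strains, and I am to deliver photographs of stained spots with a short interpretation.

Most people would reach for Congo red and trust complementation to confirm a pale spot. But that dye preferentially inhibits *M. xanthus* ΔmrtX, which has no polysaccharide defect by other stains, and complementation restores its resistance too. I should check my strain before equating pale with deficient.

I'll use calcofluor white at 50 µg/mL, alongside dye-free agar. It is workable, though not demonstrably safer for the cells. Only after seeing each strain grow similarly on both will I switch on the ultraviolet lamp and compare fluorescence with the controls.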